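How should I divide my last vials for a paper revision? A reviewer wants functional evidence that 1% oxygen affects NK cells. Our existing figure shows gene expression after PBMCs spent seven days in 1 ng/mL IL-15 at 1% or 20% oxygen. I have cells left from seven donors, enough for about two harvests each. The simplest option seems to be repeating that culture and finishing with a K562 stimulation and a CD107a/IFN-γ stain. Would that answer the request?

Move the CD107a/IFN-γ stain to day 3, and pair your day 7 expression figure with a direct assay of K562 death.

In whole PBMCs under these conditions, hypoxia lowers both flow responses early. After a week, CD107a is usually similar between arms and IFN-γ can point the opposite way. The apparent cause of the IFN-γ switch is that the well-oxygenated cells have been dividing and losing cytokine output, while the hypoxic cells have mostly stayed undivided. Killing is still impaired, so your proposed stain could persuade the reviewer that a real defect is absent.

Do not enrich the NK cells, as that tends to erase the flow difference with these targets. Stimulate for five hours without changing oxygen levels. Give each donor's ratio as (stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%), and include the underlying percentages.

Support for this timing is limited. Check it by dye-labelling your best-stocked donors before culture and staining them on both days. If a hypoxic IFN-γ advantage narrows within matched generations, division probably contributed.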